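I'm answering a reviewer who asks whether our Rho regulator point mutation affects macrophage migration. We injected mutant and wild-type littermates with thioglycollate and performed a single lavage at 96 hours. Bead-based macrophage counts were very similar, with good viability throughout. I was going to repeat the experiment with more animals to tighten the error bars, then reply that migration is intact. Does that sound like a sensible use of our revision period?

Your only measurement is at 96 hours, when the population depends on departures as well as arrivals. Halving both influx and the per-cell loss rate would leave a steady-state count untouched, however tight the error bars. Whether your mutation does this is unknown, so spend the animals on a more revealing design.

Pilot lipopolysaccharide (LPS) to ensure that wild-type recovery drops clearly. Then, at 96 hours after thioglycollate, allocate each genotype randomly to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, and harvest at 100 hours. Model log macrophage counts with genotype, treatment, and their interaction. Exponentiating the interaction gives mutant retention relative to wild type, with values above 1 suggesting hindered exit.

Commit now to transwells too. Give macrophages that never encountered LPS 18 hours to cross 5 µm pores, with and without 10 ng/mL MCP-1 underneath, and analyze the two conditions separately.

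Report a defect if relative retention is convincingly raised and the transwells concur. Tell the reviewer that migration is intact under these conditions only if both confidence intervals stay within equivalence limits fixed beforehand.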